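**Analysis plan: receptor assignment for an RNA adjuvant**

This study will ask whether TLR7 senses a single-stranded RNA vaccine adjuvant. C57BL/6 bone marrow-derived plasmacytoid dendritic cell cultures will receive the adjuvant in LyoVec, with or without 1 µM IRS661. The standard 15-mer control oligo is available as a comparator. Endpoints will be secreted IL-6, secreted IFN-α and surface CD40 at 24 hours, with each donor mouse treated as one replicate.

**Comparator.** The 15-mer will not be the default reference. At 1 µM it induces IL-6 by itself, induces IFN-α with LyoVec alone, and amplifies IL-6 responses to polyU despite leaving polyU-driven IFN-α largely intact. Using it could create apparent TLR7 dependence. Our provisional comparator will be an equimolar, fully phosphorothioated scramble of IRS661, whose inactivity under our conditions still needs demonstrating.

**Qualification.** Vehicle, 15-mer and scramble will each be tested with LyoVec alone and with LyoVec plus adjuvant. Oligos will be at 1 µM, and all three endpoints will be read at 24 hours. A comparator qualifies if every difference from vehicle, in either direction, lies within margins set beforehand from assay variability.

**Failure.** Stimulation will require replacement, with two new scrambles screened identically. Inhibition will require replacement or requalification with both comparator and IRS661 at a lower concentration.

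**Primary analysis.** Treatments will be compared within each mouse. We will count an endpoint as supporting TLR7 sensing only if IRS661 reduces it relative to both vehicle and a qualified comparator.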